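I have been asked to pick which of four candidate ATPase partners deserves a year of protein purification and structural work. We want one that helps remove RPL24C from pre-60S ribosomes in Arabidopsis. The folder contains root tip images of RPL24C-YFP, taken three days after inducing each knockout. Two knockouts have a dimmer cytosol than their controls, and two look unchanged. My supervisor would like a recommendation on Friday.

My choice depends on correctly identifying a release block. If I required cytosolic brightening, as in yeast or human cells, I would discard all four. But Arabidopsis RPL24C-YFP starts bright in the cytosol and fades there when release fails. The images add free and bound protein together, so the dim lines could be my best candidates. Dimming alone cannot establish that.

On Friday I will propose putting YFP-NOG1-1 into all four backgrounds. It is normally nucleolar, and its release should require RPL24C removal, judging from yeast. I will check for a dark uninduced cytosol and nuclear retention with 10 µg/mL leptomycin B, then compare induced and control meristems on day three at matched settings. Candidates advance if their background-subtracted mean cytosolic intensity rises beyond control variation. The assay has too little validation for me to borrow a threshold.

Before we commit a year, I need to exclude unrelated maturation defects. I will run mass spectrometry on cytosolic 60S fractions from callus induced for six days, normalize to total signal, and recommend a candidate whose loss enriches RPL24C, NOG1-1 and BUD20.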